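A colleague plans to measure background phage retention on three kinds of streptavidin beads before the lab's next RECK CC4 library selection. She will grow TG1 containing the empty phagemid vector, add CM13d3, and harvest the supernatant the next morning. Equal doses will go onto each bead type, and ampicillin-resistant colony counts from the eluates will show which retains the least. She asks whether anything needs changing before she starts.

Superinfecting TG1 is the usual first choice, and it suits this job. The loss of several logs in titer arises when a randomized CC4 library is packaged that way, and such a pool needs electroporation into DH5alpha with CM13d3 already resident. Her cells contain the empty vector, which packages well after superinfection and has no diversity to preserve.

She should proceed as written, titer the stock to set equal doses, and choose the beads that return the smallest fraction of the input.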